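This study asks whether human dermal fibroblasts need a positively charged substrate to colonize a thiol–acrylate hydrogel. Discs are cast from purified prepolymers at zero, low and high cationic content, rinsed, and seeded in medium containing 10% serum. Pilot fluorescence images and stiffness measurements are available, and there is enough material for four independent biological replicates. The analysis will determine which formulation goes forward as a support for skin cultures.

Rationale. The primary comparison will be the charge effect with and without dialysis of the finished gels. Briefly rinsed gels can suppress colonization even when their prepolymers were purified, probably because unbound polymer or solvent remains. Strong charge can compensate, creating an apparent advantage as large as roughly tenfold.

Preparation. Every formulation, including the neutral one, will be divided into rinse-only, ethanol-only and dialyzed groups. Casting will be staggered so that all are seeded together. Dialysis will run for several days in a large excess of water, changed daily. Because the minimum duration is unknown, we will first extend it until counts on neutral gels plateau.

Dialyzed and ethanol-only discs will spend one hour in 70% ethanol. The latter will show whether disinfection alone helps. All discs will receive three sterile PBS washes and one hour in medium at 37°C. We will recheck stiffness and swelling in PBS because ester crosslinks can hydrolyze.

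Measurements. Discs and tissue culture plastic controls will be seeded at equal density. A count at four hours will separate attachment from growth. At days 3 and 7, we will measure live density, spread area and circularity, calculated as 4π × area/perimeter². Low dead-cell counts will not establish cleanliness, since unattached cells wash away.

Analysis. For each treatment and day, we will divide the mean density on each cationic formulation by that on neutral gels. A two-way ANOVA on biological replicate means will test the charge-by-purification interaction.

Interpretation. If the ratio falls toward one because neutral gels improve, we will conclude that these cells do not require a cationic network in this medium. A persistent advantage would support a benefit of charge. Morphology will also inform selection, since cells can remain rounded after counts recover. Existing evidence is narrow and no leachable has been identified, so recovery will be reported as a processing effect.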